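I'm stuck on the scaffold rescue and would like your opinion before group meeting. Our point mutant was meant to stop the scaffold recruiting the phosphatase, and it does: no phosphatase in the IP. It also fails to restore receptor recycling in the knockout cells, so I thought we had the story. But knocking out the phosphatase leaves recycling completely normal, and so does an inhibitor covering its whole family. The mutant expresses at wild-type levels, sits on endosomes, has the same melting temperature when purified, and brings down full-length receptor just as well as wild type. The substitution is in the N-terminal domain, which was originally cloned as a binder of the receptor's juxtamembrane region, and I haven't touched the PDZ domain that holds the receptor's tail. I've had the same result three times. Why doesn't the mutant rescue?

My best bet is that the mutation also breaks the N-terminal domain's contact with the receptor's juxtamembrane region, and recycling needs that contact. Your IP would miss this because the intact PDZ domain still holds the tail. The knockout and inhibitor together argue that losing the phosphatase is incidental.

I'd test this in the following order:

- Repeat the co-IP with the receptor's PDZ motif deleted, alongside full-length receptor and one lacking the juxtamembrane region. Use the exact wild-type and mutant scaffolds from your rescue, since a mutation can spare binding in an isolated domain yet disrupt it in a longer protein. Without the PDZ motif, wild type should retain some binding and the mutant lose it, though a weak contact may need crosslinking. To check that the contact is direct, compare your purified proteins for binding to the juxtamembrane region, using a pull-down titration or fluorescence polarisation.
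- If binding is lost, mutate the receptor's side of the interface. That should impair recycling with wild-type scaffold present.
- If binding is intact, the next candidate is another partner sharing that surface. Compare wild type and mutant by IP mass spectrometry or proximity labelling in the knockout cells, looking for lost recycling machinery.

A few neighbouring substitutions may separate the two binding activities. One that loses the phosphatase but still rescues would be especially convincing.

At group meeting, I'd say that this surface is required for recycling, the phosphatase is dispensable, and the juxtamembrane contact is the leading hypothesis.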